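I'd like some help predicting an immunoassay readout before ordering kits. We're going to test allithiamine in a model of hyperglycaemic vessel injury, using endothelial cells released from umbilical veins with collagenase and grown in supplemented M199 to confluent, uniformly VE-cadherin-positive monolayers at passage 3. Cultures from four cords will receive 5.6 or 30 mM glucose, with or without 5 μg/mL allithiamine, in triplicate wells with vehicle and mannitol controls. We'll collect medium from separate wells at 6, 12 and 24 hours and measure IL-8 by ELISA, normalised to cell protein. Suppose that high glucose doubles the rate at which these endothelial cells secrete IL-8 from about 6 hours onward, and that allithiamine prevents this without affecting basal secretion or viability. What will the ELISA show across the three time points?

The IL-8 begins with whichever cells are in the well. Collagenase can release leukocytes and smooth muscle cells along with endothelium, and monocytes can make much IL-8 per cell. To matter, though, they would have to persist through medium changes and three passages. Leukocytes are largely washed away or diluted out, and appreciable smooth muscle growth would appear as VE-cadherin-negative patches. Uniformly positive monolayers make a meaningful contribution unlikely.

Once secreted, some IL-8 binds surface heparan sulphate or is taken up, while some newly made protein remains stored in the cells. These losses would have to be large and treatment-dependent to hide the effect. IL-8 is fairly stable in medium over a day, and modest proportional losses should leave the ratios much the same. With viability unchanged in confluent cultures, protein normalisation should also be sound.

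The ELISA then measures everything accumulated since the medium was added, including the first six hours of basal secretion. If basal output is a steady one unit per hour and fresh medium is added at time zero, control wells contain 6, 12 and 24 units at the three collections. High-glucose wells contain 6, 18 and 42 units, because only the later hours contribute at the doubled rate.

The ELISA should therefore show IL-8 rising with time in every group, with high glucose giving little or no difference at 6 hours, roughly 1.5 times control at 12 hours and roughly 1.75 times control at 24 hours. High glucose plus allithiamine should track the normal-glucose control, as should allithiamine alone, vehicle and, if the effect is not osmotic, mannitol. The design will reveal the protection, most clearly at 24 hours. A standard IL-8 kit is suitable, with a short dilution trial to keep the late samples within its range.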